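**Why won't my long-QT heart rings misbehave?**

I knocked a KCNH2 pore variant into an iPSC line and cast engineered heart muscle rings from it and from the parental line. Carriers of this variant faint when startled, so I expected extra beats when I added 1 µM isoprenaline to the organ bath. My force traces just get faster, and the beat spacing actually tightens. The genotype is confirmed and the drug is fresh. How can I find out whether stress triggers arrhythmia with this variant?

**Best answer**

Give the rings nerves that carry the variant too. KCNH2 also acts in sympathetic neurons, and variants can make them hyperactive. Isoprenaline skips their firing, local release and co-transmitters, so it can steady a tissue that nerve activity would destabilize.

Grow sympathetic organoids from both lines and confirm PHOX2B, TH and DBH. Set a day-40 organoid between the arms of each four-week ring and let them fuse for six weeks. Make all-parental, all-mutant, and parental-muscle/mutant-neuron tissues, the last to isolate the nerves' contribution.

Record a baseline at the calcium concentration giving half-maximal force. Add 100 nM atropine to block the effects of the organoid's cholinergic neurons, then 30 µM nicotine. **Analyze the first 30 seconds**, because the response may fade. Compare the standard deviation of interbeat intervals with baseline and between groups, checking traces for extra beats.

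Cast spares, since roughly a third may not respond. Irregularity can survive propranolol and still be nerve-driven. Few variants have been examined this way, so check yours carefully, including nicotine on neuron-free mutant rings.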